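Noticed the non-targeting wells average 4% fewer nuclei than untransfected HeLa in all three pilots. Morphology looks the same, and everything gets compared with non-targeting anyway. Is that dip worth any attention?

No, a 4% dip is well within what you'd expect from the mild toxicity of lipid transfection. With normal morphology and non-targeting wells as your baseline, I'd carry on with the current conditions. Cutting the lipid to close that gap could cost you knockdown.

Keep a few untransfected wells on each plate, and look again only if the gap grows to around 15 to 20% or the cells start to look different.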